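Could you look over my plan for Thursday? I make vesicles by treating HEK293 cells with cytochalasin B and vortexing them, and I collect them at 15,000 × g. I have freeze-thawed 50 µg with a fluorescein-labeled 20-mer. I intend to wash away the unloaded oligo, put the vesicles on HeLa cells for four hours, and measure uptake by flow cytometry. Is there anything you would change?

Your vesicles are cytochalasin-B-induced, so they pellet readily without an ultracentrifuge. Washing becomes dangerous when tens of micrograms of small natural vesicles are ultracentrifuged after loading, because nearly all their oligo signal can vanish. Those preps are better added unwashed and compared with an equal concentration of free oligo. Yours do not need that spin, so proceed as planned. Pellet at 15,000 × g for 30 minutes, discard the supernatant, wash under the same conditions, and resuspend in medium. Then dose the cells and measure uptake alongside your usual controls.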